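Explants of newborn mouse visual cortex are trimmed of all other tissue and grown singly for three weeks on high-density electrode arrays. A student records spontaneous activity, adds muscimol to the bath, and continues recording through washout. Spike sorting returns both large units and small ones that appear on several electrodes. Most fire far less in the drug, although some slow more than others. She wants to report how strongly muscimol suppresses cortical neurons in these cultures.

Before assigning a drug response to a cell population, consider what could have produced the spikes. In an intact animal, a dense cortical probe can record thalamocortical axons alongside local neurons. Cortical muscimol can reduce those axons' firing by about 80%, so a large drop does not establish cortical origin. There, one looks for a slow, widespread second waveform peak and residual firing beside nearly silent neighbors, then confirms by silencing the thalamus. Laboratories differ on this effect, so check it whenever you work in vivo.

These explants, however, contain only cortex. Their thalamic fibers were severed from their cell bodies three weeks ago and have degenerated. The neuronal units are cortical, and the ordinary before-and-after analysis is correct.

1. Sort the baseline, drug and washout periods together so that each unit keeps its identity.

2. Apply the usual checks for noise, refractory violations and waveform stability. Remove duplicates, since one neuron's soma and axon can appear as separate clusters.

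3. Choose equal baseline and drug windows, long enough to include many baseline network bursts. Start the drug window after bath exchange is complete and rates have settled.

4. Divide each unit's spike count by the window duration. For units active at baseline, calculate percent suppression as 100 × (1 − drug rate / baseline rate). Keep units that fall silent, because dropping them would understate the effect.

5. Check for recovery during washout, and use a vehicle exchange to assess the effect of handling.

6. Summarize the units within each explant, then report the average and spread across explants.

A unit that keeps firing may differ in drug access, receptor expression or excitability. It belongs in the cortical summary with the others, and the student needs no further test of its origin.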